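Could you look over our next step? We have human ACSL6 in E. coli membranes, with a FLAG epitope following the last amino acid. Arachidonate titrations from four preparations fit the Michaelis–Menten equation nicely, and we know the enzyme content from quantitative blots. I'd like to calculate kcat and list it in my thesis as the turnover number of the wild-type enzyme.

Move the tag to the N-terminus, restore the natural C-terminal end, and remeasure before calling that kcat wild-type. ACSL6 carrying a short C-terminal tag can turn over about ten times more slowly than the N-tagged form while still fitting Michaelis–Menten kinetics well. Reports are inconsistent and FLAG may behave differently, so check directly instead of scaling your number. Express both versions and untagged enzyme separately, subtract empty-vector rates, and normalize with one ACSL6 antibody. If they differ, put the untagged result in your thesis. Matching literature values from other C-terminal fusions would not validate yours.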